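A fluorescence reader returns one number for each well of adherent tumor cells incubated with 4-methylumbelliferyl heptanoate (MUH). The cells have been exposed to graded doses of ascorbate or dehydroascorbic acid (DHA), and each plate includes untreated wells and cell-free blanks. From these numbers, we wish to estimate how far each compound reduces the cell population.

Ordinarily, the treated-to-control fluorescence ratio is read as relative cell number, but this confounds two quantities. In the linear range, blank-corrected fluorescence is F = kNa, where N is cell number, a is esterase activity per cell, and k is a constant. Marking controls with zero gives

F/F₀ = (N/N₀) × (a/a₀).

Half as many cells, each twice as active, would therefore look untouched. DHA can leave MUH flat in glioblastoma cultures missing up to roughly half their protein, although increased activity remains an untested explanation. Because a may depend on the compound, validating the ratio for ascorbate cannot validate it for DHA.

The flat curve thus requires a measurement without a. After reading MUH, fix the same wells with trichloroacetic acid and stain with sulforhodamine B. Its blank-corrected absorbance gives

S/S₀ = (N/N₀) × (p/p₀),

where p is protein per cell. Since p might also change, count parallel wells to obtain N/N₀ directly.

Compare all three ratios at each dose. If protein and counts fall together, conclude from them. Evidence beyond a few glioblastoma lines is lacking, so measure the gap in yours.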